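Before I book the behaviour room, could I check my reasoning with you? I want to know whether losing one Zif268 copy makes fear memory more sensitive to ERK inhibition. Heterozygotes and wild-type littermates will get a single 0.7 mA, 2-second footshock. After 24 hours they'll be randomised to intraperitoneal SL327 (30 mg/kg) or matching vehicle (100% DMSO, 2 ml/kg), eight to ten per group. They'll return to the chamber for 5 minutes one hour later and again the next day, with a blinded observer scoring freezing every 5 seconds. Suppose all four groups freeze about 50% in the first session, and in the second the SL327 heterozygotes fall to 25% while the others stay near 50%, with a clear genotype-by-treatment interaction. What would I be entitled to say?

I'll start with the vehicle, because neat DMSO at 2 ml/kg is roughly 2.2 g/kg and can irritate the abdomen and reduce movement, which an observer might score as freezing. Could it, or the restraint and injection, disturb memory particularly in heterozygotes? The vehicle heterozygotes receive all of that and stay near 50% in both sessions, just like the wild types. A solvent effect large enough to explain a 25-point fall should show up there, so I can set it aside.

Next I wonder what else SL327 does. It is present during recall, so it could affect movement or retrieval, but all four groups freeze equally then. The difference appears a day later, when the drug should have largely cleared, making an acute performance effect unlikely. The equal starting levels also argue against a gross learning deficit, although they don't prove the underlying memories are equally robust.

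Then there is the chamber itself. Five minutes without shock can reactivate a memory or begin to extinguish it. The controls show no decline, and ERK inhibition ordinarily hinders extinction, so impaired restabilisation seems likelier. Still, every mouse is re-exposed, so I can't tell from these groups whether the loss requires recall. That limits the mechanism I could name, while leaving the sensitivity comparison intact.

I think you'd be entitled to say that losing one Zif268 copy makes contextual fear memory more vulnerable to MEK/ERK inhibition around retrieval: 30 mg/kg SL327 spared immediate recall but halved next-day freezing in heterozygotes, with no detectable effect in wild types. I'd book the room. I'd describe the result as consistent with impaired reconsolidation, adding injected groups without re-exposure if you want to claim that mechanism, and a later test if you want to call the loss lasting.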